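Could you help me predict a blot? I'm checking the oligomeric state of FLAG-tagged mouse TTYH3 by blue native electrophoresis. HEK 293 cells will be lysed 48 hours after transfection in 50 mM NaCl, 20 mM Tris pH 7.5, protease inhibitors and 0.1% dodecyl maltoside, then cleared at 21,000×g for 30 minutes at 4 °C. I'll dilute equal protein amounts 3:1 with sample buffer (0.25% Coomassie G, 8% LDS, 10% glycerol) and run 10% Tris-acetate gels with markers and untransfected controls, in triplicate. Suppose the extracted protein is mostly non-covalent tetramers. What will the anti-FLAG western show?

Let's follow the tetramer through the procedure. We are assuming that it survives extraction in dodecyl maltoside, so the next thing it meets is the sample buffer. Three parts lysate to one part buffer gives us 2% LDS and about 0.06% Coomassie G.

Coomassie can loosen fragile membrane complexes, but this is a modest concentration, and many complexes tolerate it. The LDS matters far more. Lithium dodecyl sulfate is essentially the same denaturing detergent as SDS, and 2% is the usual concentration for a denaturing gel sample. It also exceeds our remaining dodecyl maltoside by more than twentyfold by weight, so the mild detergent will offer little protection. Reversing the dilution ratio would only make this worse.

Could the tetramers survive because we do not boil them? Some unusually stable membrane oligomers do resist dodecyl sulfate, but most of the population would have to do so to give us a mainly tetrameric band. We have no reason to assume that for these non-covalent TTYH3 complexes, and the added dye does not make the conditions native.

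We should therefore expect mainly monomer, at roughly 60–80 kDa allowing for the tag and glycosylation, perhaps as a broad band or doublet. There may be weaker dimer or higher bands from incomplete dissociation or aggregation, but little tetramer at roughly 240–320 kDa. The untransfected lanes should lack these specific bands. That blot would not show that the extracted protein was monomeric.

To preserve the tetramers, we should omit LDS, use a native sample buffer with glycerol and Coomassie G, and run cold with dodecyl sulfate-free buffers. A native gradient gel of about 4–16% with native markers will suit the complex better than 10%. We can keep an LDS-treated aliquot as the monomer reference, remembering that bound detergent and dye inflate apparent native masses.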